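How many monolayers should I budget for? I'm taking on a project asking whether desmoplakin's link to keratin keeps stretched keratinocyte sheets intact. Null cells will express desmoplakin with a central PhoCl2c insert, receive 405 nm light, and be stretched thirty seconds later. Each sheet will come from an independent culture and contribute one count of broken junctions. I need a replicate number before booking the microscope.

Pseudoreplication would be the standard worry, but one value per independent culture takes care of it.

Any power calculation, though, assumes that the treatment has taken effect by the time of measurement. Here that means a structural link physically opening soon after its cue. If it stays closed, treated and control samples are mechanically alike, and more replicates only tighten the estimate around a misleading zero.

I'm allowing PhoCl2c thirty seconds, plus whatever help stretching gives. Yet in talin, which is under tension, neither it nor PhoCl causes collapse after long illumination near 1,000 mW/cm². With one protein as evidence and no explanation, I can only suspect the same in desmoplakin. Still, I could spend months concluding that keratin anchorage doesn't matter. Labeling both halves and watching for separation during stretch would test the insert.

I'd rather put that pilot effort into AsLOV2-Zdk2, which does disconnect desmoplakin. Unlit, it holds talin-scale loads for minutes, and its slow-rebinding V416L form is the best bet for reliable release. I'll check that the two chains rescue only together, then apply repeated 458 nm pulses from about 3 mW/cm². The pilot must include pulling, since disconnecting desmoplakin breaks junctions only under external load. It also needs stretched dark sheets, because sustained forces near 20 pN may overwhelm the pair, and an illuminated light-insensitive control. I'll book that session now and calculate replicates from its effect size and scatter.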